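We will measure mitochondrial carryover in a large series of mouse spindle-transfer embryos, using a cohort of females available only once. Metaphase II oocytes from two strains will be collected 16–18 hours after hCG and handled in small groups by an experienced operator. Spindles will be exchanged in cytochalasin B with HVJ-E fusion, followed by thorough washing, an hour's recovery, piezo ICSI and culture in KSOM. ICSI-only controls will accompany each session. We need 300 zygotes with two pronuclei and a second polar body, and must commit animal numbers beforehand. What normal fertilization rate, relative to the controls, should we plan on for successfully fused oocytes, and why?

Let's start with the clock. Mice ovulate about 12 hours after hCG, so we are collecting oocytes that have already aged four to six hours. Adding an hour or two for transfer and another for recovery puts ICSI at roughly 18–21 hours. By then metaphase arrest is weakening, and stimuli that a fresh oocyte tolerates can activate it.

Which losses will our controls capture? They share the sperm, piezo injury and culture medium, so those largely cancel. Fusion failures are outside our denominator, and an experienced operator handling small groups should cause little spindle damage. Cytochalasin B is rapidly reversible, so washing and an hour's recovery should suffice, provided the oocyte stays arrested.

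That condition is the weak point. Only the reconstructed oocytes undergo aspiration and membrane fusion, either of which can admit calcium, though results differ between labs on whether these steps activate oocytes prematurely. Anaphase can follow activation within tens of minutes, well before we inject. If cytokinesis is attempted while cytochalasin is still acting, both maternal chromatid sets remain, giving us three pronuclei and no second polar body after ICSI. Activation after washout could instead leave the maternal and paternal chromatin out of step. The controls could look healthy throughout.

With fresh mouse oocytes we could reasonably expect close to the control rate, but here the shortfall depends on strain and could be large. For illustration, if controls yield 80%, we need about 420 fused oocytes at nine-tenths of that rate and 750 at half. A cohort available only once cannot safely absorb that uncertainty.

Premature activation therefore makes near-control fertilization unsafe to assume on this schedule. We should collect at 13–14 hours and budget on about 80% of the control rate, or roughly 470 fused oocytes in our example. That allowance is a planning guess, so before committing numbers we should run a small pilot with other females of both strains, scoring activation before ICSI and pronuclei and polar bodies afterwards.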